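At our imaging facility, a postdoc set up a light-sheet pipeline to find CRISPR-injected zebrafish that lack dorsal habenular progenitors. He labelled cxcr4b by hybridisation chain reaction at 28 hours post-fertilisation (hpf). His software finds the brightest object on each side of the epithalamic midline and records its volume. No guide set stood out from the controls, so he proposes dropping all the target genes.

Rerun the screen at about 36 hpf with the pineal masked out before dropping any gene. At 28 hpf, the software is mostly measuring pineal projection neurons, which also express cxcr4b and can survive complete habenular loss. Better optics cannot help, because normal habenulae then contain at most a handful of positive cells, on the left.

Draw the mask anatomically using nuclear and HuC/D channels, and measure each neighbouring habenula separately. Require signal in essentially every stage-matched control, then verify the calls with brn3a at 48 hpf, leaving out the tectum.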